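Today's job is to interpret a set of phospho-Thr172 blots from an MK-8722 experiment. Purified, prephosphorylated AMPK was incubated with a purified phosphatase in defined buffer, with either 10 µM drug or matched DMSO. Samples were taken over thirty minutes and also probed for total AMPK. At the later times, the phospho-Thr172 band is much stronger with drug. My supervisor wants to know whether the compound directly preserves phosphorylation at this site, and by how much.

Phospho-Thr172 can rise in drug-treated cells for two reasons: the bound activator protects it from phosphatases, or a high dose impairs mitochondria and raises AMP. If these were cell lysates, 10 µM would worry me, and I would look for the lowest dose giving strong substrate phosphorylation.

These tubes, however, hold two purified enzymes in buffer. There is no respiration to inhibit and no cellular energy balance to upset. The indirect route is missing, so I can analyse the 10 µM samples as they stand.

I'll confirm that the bands are within the detector's linear range, divide phospho-Thr172 by total AMPK, and express each value relative to time zero. If the loss looks exponential, I'll fit fraction remaining = exp(−kt) for each replicate. The ratio of k with DMSO to k with drug gives the fold protection.

I'll report that ratio with its uncertainty, as direct slowing of Thr172 dephosphorylation under these assay conditions. There is no reason to repeat the work at a lower dose or add an energy-stress control.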